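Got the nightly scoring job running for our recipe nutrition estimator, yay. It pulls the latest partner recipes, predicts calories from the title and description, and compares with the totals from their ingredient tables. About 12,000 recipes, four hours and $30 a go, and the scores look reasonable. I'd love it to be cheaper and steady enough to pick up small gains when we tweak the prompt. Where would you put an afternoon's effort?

I'd freeze a random sample of about 1,000 recipes, stratified by partner and calorie range, and test every prompt on that. Each run should take about $2.50 and 20 minutes, and changing recipes will no longer move the score. Check for implausible ingredient weights, totals and serving count mix-ups before freezing it, since a few huge reference errors can inflate your average error. Fix those you can verify, drop irreparable ones, and score your baseline against both original and corrected totals.

Pin the model version, set temperature to zero, and compare absolute errors recipe by recipe, bootstrapping a 95% interval on the mean difference. Run your current prompt twice to see the remaining noise. For close calls, 4,000 recipes will halve the interval. Confirm winners on a separate sample, since repeated tweaking overfits.

If you still want nightly monitoring, score only new or changed recipes through a batch API, which is often half price.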